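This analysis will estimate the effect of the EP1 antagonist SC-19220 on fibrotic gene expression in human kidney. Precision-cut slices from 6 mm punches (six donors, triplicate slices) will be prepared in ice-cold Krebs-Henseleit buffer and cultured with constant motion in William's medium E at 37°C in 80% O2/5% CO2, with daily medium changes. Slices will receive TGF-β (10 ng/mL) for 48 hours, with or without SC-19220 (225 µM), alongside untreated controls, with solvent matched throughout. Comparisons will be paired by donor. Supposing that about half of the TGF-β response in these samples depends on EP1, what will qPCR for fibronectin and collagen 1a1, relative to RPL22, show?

Your result depends first on whether the antagonist blocks EP1 throughout the slice. SC-19220 is weak, acting in the micromolar range, but 225 µM should give substantial blockade against locally produced prostaglandin E2. A small molecule should cross a slice a few hundred micrometres thick within minutes to a few hours, and serum-free medium with daily replacement limits binding and depletion. Just check that it stays dissolved on dilution.

That concentration also raises the possibility of toxicity or effects on other targets. To distort your readout, these would have to affect the matrix-producing cells preferentially or shift RPL22 appreciably, since uniform tissue loss largely cancels on normalisation. Nothing here makes that the likely outcome, and slice ATP and raw RPL22 Ct values would flag a large effect.

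Slicing and culture also induce some fibrotic gene expression on their own. This would hide the drug effect if it left no room for TGF-β to act, but slices generally remain responsive at 48 hours, and your cultured controls capture the raised baseline. If EP1 contributes to that baseline too, the reduction could look somewhat larger than half.

On your assumption, you should see fibronectin and COL1A1 rise with TGF-β, and SC-19220 remove roughly half of each increase, leaving both above untreated levels. For illustration, a fourfold induction would fall to about 2.5-fold, and a threefold induction to about twofold. Average the triplicates within each donor, test the paired ΔCt values, and calculate the fraction inhibited from the linear increase over control. The two genes and the six donors will differ in magnitude, but the expected picture is a partial reduction in both transcripts.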